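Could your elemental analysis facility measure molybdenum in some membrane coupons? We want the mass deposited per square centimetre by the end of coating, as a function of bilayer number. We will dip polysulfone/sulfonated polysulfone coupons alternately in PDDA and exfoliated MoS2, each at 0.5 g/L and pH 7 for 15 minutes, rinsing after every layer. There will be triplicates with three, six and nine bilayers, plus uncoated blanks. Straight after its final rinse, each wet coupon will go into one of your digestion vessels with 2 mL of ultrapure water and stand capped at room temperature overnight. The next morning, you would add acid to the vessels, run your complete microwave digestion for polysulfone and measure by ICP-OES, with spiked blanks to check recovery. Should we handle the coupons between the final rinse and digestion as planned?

The quantity sought is the molybdenum present when coating ends, so the test of this handling is whether any can enter or leave the sample between the final rinse and measurement. Overnight contact with water could certainly change the film. Exfoliated MoS2 oxidises slowly in aerated water, releasing soluble molybdate, and some flakes may detach. That would matter if the coupon were lifted out the next morning or the water discarded.

Here the coupon stands in the vessel in which it will be digested, and acid is added to everything inside. Dissolved molybdate, loose flakes and material settled on the wetted walls all remain in the sample. None of these forms is volatile at room temperature, and the cap limits contamination. Since ICP-OES after complete digestion measures total molybdenum, a change in its location or oxidation state overnight does not change the answer.

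The 2 mL of water will dilute the acid somewhat, which deserves a thought because polysulfone is difficult to digest. It is a modest volume for a microwave vessel, however, and the facility can allow for it in the usual acid charge and final volume. PDDA adds only a trace of organic matter and chloride beside the mass of the coupon. Liquid carried over from the last rinse should contain very little molybdenum compared with the film.

Uncoated coupons will reveal background from the membrane, water and vessels, while spiked blanks will reveal procedural losses. A soluble spike does not itself prove that MoS2 has dissolved, but an oxidising digestion strong enough to destroy polysulfone should readily attack thin sulfide flakes. Triplicates will show how much deposition varies at each bilayer number.

The coupons should be handled as planned, with the storage water digested along with them. Drying them or moving them between containers would add work and an opportunity to lose coating. There is good reason for confidence that the result, divided by coated area, will represent the molybdenum deposited by the end of coating.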